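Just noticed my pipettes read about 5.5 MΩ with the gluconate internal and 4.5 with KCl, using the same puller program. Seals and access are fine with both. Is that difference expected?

Yes, that is expected. Gluconate is less mobile than chloride, so the solution conducts less well and an identical tip reads higher. A rise from 4.5 to 5.5 MΩ is quite ordinary, and with good seals and access there is no reason to change the puller program.

The same mobility difference gives a larger liquid junction potential, typically about 15 mV for potassium gluconate against a standard saline bath, compared with about 4 mV for KCl. Calculate it for each recipe and subtract it when comparing voltages, since a nominal −60 mV with gluconate is really about −75 mV.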